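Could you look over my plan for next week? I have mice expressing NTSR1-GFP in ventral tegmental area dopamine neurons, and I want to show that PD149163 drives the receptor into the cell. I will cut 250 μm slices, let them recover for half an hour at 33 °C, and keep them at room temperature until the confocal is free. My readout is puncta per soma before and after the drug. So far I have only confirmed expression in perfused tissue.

Put 1 μM SR48692, a reversible NTSR1 antagonist, in your recovery and holding solutions, and remove it only at imaging. Cutting probably releases neurotensin, so ordinary recovery can leave receptors already internalized, raising baseline puncta and shrinking your effect.

Move each slice into drug-free ACSF, take a baseline stack, add 10 μM PD149163, and image every 15 minutes for an hour. Antagonist carryover does not prevent a clear response at this concentration. The benefit has only been judged qualitatively, so check it by also stimulating a few slices recovered without antagonist.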